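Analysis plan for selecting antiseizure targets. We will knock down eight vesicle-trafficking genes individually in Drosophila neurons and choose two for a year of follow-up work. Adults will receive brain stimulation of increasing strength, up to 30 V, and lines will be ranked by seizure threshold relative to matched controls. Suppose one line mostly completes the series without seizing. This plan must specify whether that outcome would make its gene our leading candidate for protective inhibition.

That outcome alone will not qualify a gene. Flies that finish an ascending series without seizing need not have high thresholds. With pan-neuronal AP-2µ knockdown, few seize on a 5–30 V ladder and most on a 20–30 V ladder, and the line looks more resistant than controls only on the former. The schedule is the probable, though unproven, reason, as a low start adds weak trains, mounted time and monitoring pulses at once. Ranking such non-responders above 30 V could commit our follow-up to a gene whose apparent protection holds on only one schedule.

Selection will follow these steps.

1. Fresh flies from every candidate line and its matched control will be randomized between two ladders within the same sessions. Some genotypes barely differ between ladders, so no control or other line will supply a correction for a candidate.
2. One ladder will use 5, 10, 15, 20, 25 and 30 V, and the other 20, 25 and 30 V. Both will have five-minute intervals and identical monitoring settings.
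3. The primary outcome will be the number seizing by 30 V divided by the number tested.
4. For each genotype, we will subtract the low-start fraction from the high-start fraction and give a confidence interval. Fixed thresholds predict no difference. An interval too wide to exclude an important gap will not count as agreement.
5. Each knockdown will then be compared with its control within each ladder.
6. First-seizure voltage will be summarized separately for low-start responders only. We will not substitute 30 V or any higher value for non-responders.

A line that seizes more with the high start will be reported as schedule-dependent, and its low-start failures will earn it no credit for a raised threshold. Follow-up priority will go to lines that seize less often than their matched controls on both ladders.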